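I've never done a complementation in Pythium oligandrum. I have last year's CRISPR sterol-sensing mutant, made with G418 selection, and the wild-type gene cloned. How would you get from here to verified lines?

Your mutant may still resist G418, so first plate it beside wild type on G418. Drug-free subculture can silence nptII while a fresh copy still works, although this is Phytophthora sojae behavior and needs checking in Pythium. Partial silencing gives false positives, so reuse G418 only with no growth, no nptII transcript by RT-PCR and no resistant colonies from no-DNA protoplasts. Otherwise, or if nptII replaced your gene, try hygromycin, after running a kill curve.

Put the gene under its native promoter, with an oomycete promoter such as Ham34 driving the marker. Cas9 may persist, so silently mutate the guide's PAM or seed. Transform protoplasts from young mycelium using your knockout's PEG/calcium protocol, regenerate overnight, and select, including empty vector and no-DNA controls.

Purify about ten transformants through single zoospores or repeated hyphal tipping, since primary colonies can contain mixed nuclei. Confirm the transgene, the original mutation and expression by RT-qPCR. Then compare sterol responses in three independent lines against wild type and empty vector, rechecking after several drug-free transfers.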